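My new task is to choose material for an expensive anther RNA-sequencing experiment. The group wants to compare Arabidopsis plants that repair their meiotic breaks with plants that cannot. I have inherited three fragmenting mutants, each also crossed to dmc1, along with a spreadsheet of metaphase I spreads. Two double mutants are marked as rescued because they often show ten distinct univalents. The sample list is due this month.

The whole expression comparison rests on those labels, and metaphase I cannot justify them. Breaks may be held together until sister chromatids come apart. I could end up sequencing two repair-defective groups and attributing their differences to repair.

Before ordering libraries, I will go back to the buds and score anaphase II through early telophase II, excluding metaphase II. I want some 50 cells or more for every double, every single and wild type, drawn from several plants. Each plant gets a value of fragmented cells over total cells, plus a severity grade from fragments and bridges. I cannot convert the old spreadsheet with a fixed factor, since the amount missed may differ among lines.

I will cross-check seed counts against dmc1, whose poor fertility is what complete rescue should approach.

A double mutant enters the repaired group only if it demonstrably makes breaks and its late cells match dmc1. One that fragments late stays classed as defective, although it may mend some breaks. If neither candidate passes, we must redesign the comparison.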